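# Quantifying histamine labelled with 1-pyrenesulfonyl chloride

When measuring biogenic amines by HPLC, you usually expect one peak per fully labelled amine and dismiss extras as impurities or partial labelling. Histamine fully labelled with 1-pyrenesulfonyl chloride gives three widely separated peaks, with matching fluorescence spectra and the same doubly labelled mass. The likely reason is that imidazole tautomerism produces isomers.

This holds for labelling at pH 9.6 and 60 °C for 15 minutes, followed by C18 separation in acetonitrile and water. Whether it extends to other labels, column types or buffered mobile phases isn't established. Putrescine, cadaverine, spermidine and spermine give one peak each, so single-peak integration remains right for them.

1. **Start by running each amine alone.** Run histamine at two concentrations beside a reagent blank, watching the whole gradient with excitation at 350 nm and emission at 486 nm. Histamine gives excimer fluorescence there, though its summed response in pure standards is roughly a sixth of putrescine's. UV detection misses the earliest peak but gives similar precision and detection limits. Peaks that scale with histamine and are absent from the blank come from the standard. Use mass to distinguish doubly labelled histamine ([M+H]+ at m/z 640–641) from impurities or partial labelling.

2. **Check the peak just after cadaverine.** On a gradient of 40–80% acetonitrile over 25 minutes, histamine's peaks span about eight minutes, and the last elutes about half a minute after cadaverine. Aim for a resolution of at least 1.5 between that pair.

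3. **Sum the histamine areas as your starting approach.** Do this in both standards and samples. Summing gives linear calibration, but its advantage over using one peak isn't established, and it could be biased if the peaks respond differently and their shares vary. Check linearity and injection repeatability (expect about 4% RSD), then check that each peak's share is similar in standards and spiked samples.

4. **Use standard addition for fish.** Fish matrix changes calibration slopes, and 1,7-diaminoheptane as an internal standard does not remove the difference. In sea bass, expect fluorescence recovery of histamine to be about 40% against pure standards and about two-thirds with standard addition. The latter figure is relative to that fish's own spiked curve, and the gain in other fish isn't established.

Let your histamine standard decide the integration. If only one peak scales with concentration, integrate that one. If several do, resolve them from cadaverine and start with their sum.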